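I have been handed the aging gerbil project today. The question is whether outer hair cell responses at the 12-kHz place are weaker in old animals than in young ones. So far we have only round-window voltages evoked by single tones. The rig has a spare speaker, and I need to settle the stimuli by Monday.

I will put a suppressor at 12 kHz, the place I care about, and the probe near 5.7 kHz, starting at 55 and 30 dB SPL respectively. Subtracting complex probe-frequency amplitudes, alone minus suppressed, then isolates cells near 12 kHz, which single tones cannot do. A probe beside the suppressor would drive those cells at conflicting phases, and their currents would mostly cancel. Chinchilla figures suggest a remainder about 18 dB down that way, against 8 with octave spacing. Gerbils may differ, so I will try both in young ears first.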